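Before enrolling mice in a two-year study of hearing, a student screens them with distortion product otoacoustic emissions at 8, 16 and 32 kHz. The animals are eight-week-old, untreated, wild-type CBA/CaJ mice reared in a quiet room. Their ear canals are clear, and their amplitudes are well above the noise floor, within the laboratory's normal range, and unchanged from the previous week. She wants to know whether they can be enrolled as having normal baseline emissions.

**Question 1. When would steady emissions be a poor reason for reassurance?**

They would be poor evidence that outer hair cells had survived aging. Old mice with good hearing can maintain their amplitudes despite losing half or more of these cells in some regions, often toward the apex. Survival in such animals has to be established by counting.

**Question 2. Does that concern affect this enrollment?**

It does not. These are healthy eight-week-old mice, with no months of aging behind them and no exposure likely to have killed hair cells. The student is also asking only whether their emissions are normal, which the screen measures directly. She can take the results at face value.

**Question 3. What should she do now?**

She should enroll them. For each ear, she should save the amplitudes, noise floors, stimulus levels and calibration details so that later sessions can be run in the same way. Her record can read, "Baseline emissions were within the normal range at all frequencies tested." That entry requires no dissection.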